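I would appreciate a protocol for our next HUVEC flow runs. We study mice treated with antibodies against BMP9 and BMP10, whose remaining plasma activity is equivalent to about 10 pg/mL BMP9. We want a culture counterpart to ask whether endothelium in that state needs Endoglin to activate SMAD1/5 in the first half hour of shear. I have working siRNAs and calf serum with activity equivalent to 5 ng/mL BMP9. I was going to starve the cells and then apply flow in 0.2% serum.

Match the medium's ligand level to the state you want to represent, which your plan already does. Serum fraction times undiluted activity is 0.002 × 5 ng/mL, or 10 pg/mL, the same as in your animals. Go ahead with starvation and brief low-serum flow.

That design misleads when it stands in for normal blood, where BMP9 is well above ALK1's half-maximal concentration of about 50 pg/mL. Artificial scarcity then inflates the importance of ligand capture by Endoglin. In your mice the scarcity is real, and your question concerns the first half hour, so neither a 20% serum main condition nor a day-long run is required.

1. Culture control and Endoglin siRNA cells until confluent in M199 supplemented with 20% fetal calf serum, heparin and endothelial growth supplement. Verify depletion on a spare slide.
2. Rinse the monolayers and leave them for four hours with no serum or growth supplement. Make sure they are still intact.
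3. Switch every slide to 0.2% serum from the lot you assayed. Static slides need the same change at the same time.
4. Expose the flow slides to 1 or 30 dyn/cm² for 30 minutes.
5. Lyse promptly on ice with phosphatase inhibitors, and blot for pSMAD1/5, total SMAD1 and a loading control.
6. Calculate induction over static for each siRNA, and compare the two at each shear. Repeat with independent transfections.

Controls should respond more strongly to the higher shear, and knockdown will probably dampen the response. If it does, take that at face value: Endoglin supports acute shear signaling when BMP9/10 is deficient. Give the ligand level and exposure time when you report it. Support for this behavior comes from a small amount of cell culture work, so staining vessels from your treated mice, with and without Endoglin depletion, would be the way to extend the conclusion to animals.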